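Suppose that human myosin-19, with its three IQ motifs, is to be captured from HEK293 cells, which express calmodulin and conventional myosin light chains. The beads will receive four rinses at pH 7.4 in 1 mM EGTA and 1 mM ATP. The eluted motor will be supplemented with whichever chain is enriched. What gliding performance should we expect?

A host lacking the right partners is the obvious worry, but these cells supply the likely candidates.

The difficulty is that a purified complex is being taken as complete. Separation can remove loose components while sturdy ones give reassurance. Filtering concentrated baculovirus, a laboratory delivery vehicle, similarly spares gene delivery but cuts protein delivery, probably by shearing its envelope.

Here the regulatory light chain persists, while calmodulin probably rinses away. Expect less than half of full speed, which could be mistaken for an inherently slow motor.

The pulldown identifies the tightest binder, yet calmodulin appears to fill two of the functional motor's three sites in EGTA. Run a parallel pulldown in 1 mM calcium, where this myosin retains it. Then, in EGTA, titrate calmodulin (0–10 µM) and regulatory chain into gliding assays, alone and combined. Surplus regulatory chain slows the rescued motor, so coexpress it and supplement the buffers only with saturating calmodulin.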